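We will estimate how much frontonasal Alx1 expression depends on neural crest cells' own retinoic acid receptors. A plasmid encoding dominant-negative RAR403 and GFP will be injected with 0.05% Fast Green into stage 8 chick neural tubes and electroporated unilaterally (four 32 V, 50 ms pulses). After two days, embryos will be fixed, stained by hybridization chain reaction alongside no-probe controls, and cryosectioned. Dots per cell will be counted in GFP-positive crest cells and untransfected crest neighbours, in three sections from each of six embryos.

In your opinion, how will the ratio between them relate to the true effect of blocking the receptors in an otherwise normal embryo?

RAR403 is a truncated receptor that still pairs with RXR and binds DNA but cannot activate transcription normally, so it blocks retinoic acid responses within the cell expressing it. Electroporation at stage 8 reaches cranial crest before it migrates, producing a mosaic in which labelled and unlabelled cells later share the same frontonasal signals. Counting hybridization dots then compares their Alx1 transcript levels under identical staining conditions.

Could electroporation or GFP itself lower Alx1? To distort the ratio, it would have to cause a lasting change specifically in plasmid-bearing cells. Neighbours from the electroporated side experienced the same pulses and dye, acute stress has two days to subside, and badly damaged cells are unlikely to complete the migration. GFP at ordinary levels has no evident route to regulating Alx1. A GFP-only series would document this, but any such effect is probably small beside a substantial dependence on the receptors.

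I would therefore expect the ratio to be a reasonable estimate of the cell-autonomous effect of receptor blockade. A value near 0.5, for example, would mean that blockade roughly halves Alx1 expression, while a value near 1 would indicate little dependence at this stage. Calculate one ratio per embryo from its three sections, and treat the six embryos as the replicates.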